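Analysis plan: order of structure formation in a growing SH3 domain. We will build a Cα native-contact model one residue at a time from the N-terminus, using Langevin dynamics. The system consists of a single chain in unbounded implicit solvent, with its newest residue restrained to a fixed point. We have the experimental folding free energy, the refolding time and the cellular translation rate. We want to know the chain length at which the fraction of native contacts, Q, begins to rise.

The contacts in a growing chain depend both on the time it has to fold and on the room available to it. Inside a ribosome tunnel, adding residues faster than the chain diffuses outward can inflate Q, apparently through crowding, so the interval must also allow for transport. Our chain grows in unbounded solvent. With no walls to hold residues together and no passage to clear, that mechanism does not apply, and we will choose the interval from folding kinetics as usual.

1. We will tune the contact energy until the complete domain reproduces the experimental folding free energy, since overly strong contacts would stabilize fragments that should be unfolded.

2. We will measure the model's refolding time and set the interval to real time per residue × (simulated refolding time / experimental refolding time). This preserves the balance between synthesis and folding.

3. We will run 40 independent growth trajectories and calculate mean Q at each length, always dividing by the number of native contacts in the complete domain. Standard errors will come from the variation between trajectories.

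4. As a routine check of rate sensitivity, we will repeat the runs with an interval ten times longer. If the profiles agree, we will keep the original setting. If slower growth gives higher Q, we will read this in the ordinary way, as folding lagging behind synthesis, and report both profiles.

5. At lengths where Q stays low, we will prepare partly folded conformations using stronger contacts and then restore the calibrated energy. Rapid melting will indicate that the fragment is unstable. Persistent structure will leave open the possibility that it lacked time to form.

We will report the onset of folding directly from the Q profile, as a property of the tethered chain in solution. No escape-time measurement or tunnel occupancy analysis is needed.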